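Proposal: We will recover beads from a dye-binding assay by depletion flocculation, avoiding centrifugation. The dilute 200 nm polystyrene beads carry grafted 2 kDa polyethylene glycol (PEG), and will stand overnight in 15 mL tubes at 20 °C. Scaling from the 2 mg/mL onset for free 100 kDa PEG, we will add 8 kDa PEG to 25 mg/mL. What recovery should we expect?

Review: The dose is benchmarked on one class of reagent and applied to another. A benchmark silently assumes whatever made its own class effective, so it flatters a weaker substitute. In sequencing a poultry virus, for instance, a culture-adapted control overpredicts the viral reads from field isolates, possibly because it grows to higher titre.

Your favourable control is the long polymer. I expect almost no recovery, with the beads poured away in the supernatant.

On this latex, short PEG of 2–8 kDa starts to work only near 80–100 mg/mL, which is 40–50 times the long-chain onset. Penetration of the graft by small coils is a plausible but unproven reason. Since the figure comes from brief tests on one particle type, please pilot 0, 40, 60, 80, 100, 125 and 150 mg/mL in your assay mixture, using a 300 mg/mL stock. Choose a dose comfortably above the first that gives rapid sedimentation, and confirm that the recovered beads redisperse when diluted.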